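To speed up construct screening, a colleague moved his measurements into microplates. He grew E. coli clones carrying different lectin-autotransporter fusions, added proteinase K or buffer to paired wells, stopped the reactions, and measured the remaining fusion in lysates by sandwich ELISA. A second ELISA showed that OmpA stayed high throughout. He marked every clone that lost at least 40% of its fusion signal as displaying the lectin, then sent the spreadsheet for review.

Add an assay for intact SurA, or another soluble periplasmic protein, to every clone's treated and mock lysates. Each clone needs its own background, because envelope damage varies with the fusion and an empty-vector well cannot reproduce it.

In stressed cells, protease may enter and destroy close to half of a soluble periplasmic protein while sparing most OmpA. An entirely internal lectin could thus pass the 40% cutoff, and the screen might favor the most damaging constructs.

Replace the cutoff with a comparison of the fractions remaining, F for fusion and S for SurA, each calculated as treated divided by mock. Advance a clone when F is below S by clearly more than replicate scatter. Where they match, enter "exposure not demonstrated." You can approximate display as 1 − F/S, although its assumption of equal internal loss has not been validated. Retest clones with low S under weaker induction. Finally, verify the hits by immunofluorescence on unpermeabilized cells, using known surface and periplasmic constructs as references.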